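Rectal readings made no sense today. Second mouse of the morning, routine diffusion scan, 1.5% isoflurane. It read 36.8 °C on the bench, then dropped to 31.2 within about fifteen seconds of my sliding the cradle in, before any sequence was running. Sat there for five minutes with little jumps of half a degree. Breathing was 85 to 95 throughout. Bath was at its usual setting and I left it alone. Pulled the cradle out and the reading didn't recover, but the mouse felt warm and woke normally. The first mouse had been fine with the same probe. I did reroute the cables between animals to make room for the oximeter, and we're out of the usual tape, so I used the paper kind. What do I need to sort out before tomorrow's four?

The probe most likely slipped out when the rerouted cable tugged against the paper tape. A mouse can't cool 5.6 °C in fifteen seconds, and 31 is plausible for a probe lying on the warm bed. You were right to leave the bath alone.

1. Check the probe today in water at about 37 °C against another thermometer. Wiggle the lead and connectors, then slide the cradle through its full travel with the oximeter running. A steady, correct reading points to slippage.
2. If it jumps with flexing, reseat the connector or replace the probe, since the tug may have damaged the lead. If it only misbehaves with the oximeter on, separate the two cables.
3. Reroute the lead with enough slack for full travel, without loops, and anchor it to the cradle so any pull stops there.
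4. Borrow better tape, or wrap the paper tape fully around the tail base and lead so it sticks to itself. Wipe off stray lubricant first.
5. Mark the probe at your usual insertion depth so slippage is visible, and watch the reading for a minute after sliding each mouse in.

If it happens tomorrow, pull the cradle out and reseat the probe, or swap in a spare, before touching the heating. Keep any automatic feedback off until you trust the reading, because a false low can overheat the mouse.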